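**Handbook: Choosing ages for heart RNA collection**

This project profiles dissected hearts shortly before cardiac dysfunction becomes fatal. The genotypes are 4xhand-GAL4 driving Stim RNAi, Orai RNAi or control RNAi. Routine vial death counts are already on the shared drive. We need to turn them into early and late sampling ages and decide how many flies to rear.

1. **Do not schedule from the existing counts.** Both knockdowns deform the wings, probably because wing hearts also express hand. Intact flies show roughly 2.5 times the lifespan loss of wingless ones, so your late sample could come weeks too early.
2. **Start fresh cohorts and take off both wings on the day of eclosion.** Clip controls and normal-looking flies too, with equal anesthesia, so that surgery is uniform.
3. **Rebuild the Kaplan–Meier curves.** Use at least three independent cohorts of about 30 per genotype at 25 °C, with up to ten per vial and transfers every three days. Include intact siblings, because the size of the distortion is thinly documented.
4. **Check the timing with tinC-GAL4.** Its knockdowns have sound wings, so agreement supports a cardiac cause.
5. **Schedule from the wingless curves.** Sample before their decline and near the knockdown median. Divide the hearts required by the fraction surviving to get the minimum starting number, and clip the collection flies too so that the curves apply.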